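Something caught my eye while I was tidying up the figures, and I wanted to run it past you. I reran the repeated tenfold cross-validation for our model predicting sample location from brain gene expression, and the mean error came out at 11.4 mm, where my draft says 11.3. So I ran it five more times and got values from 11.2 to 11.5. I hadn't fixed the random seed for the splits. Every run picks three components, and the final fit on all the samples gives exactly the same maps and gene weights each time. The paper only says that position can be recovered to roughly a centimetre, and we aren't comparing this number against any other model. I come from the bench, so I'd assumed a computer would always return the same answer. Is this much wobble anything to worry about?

No, that wobble is normal and harmless. Without a fixed seed, each run divides the samples into different folds, so the error estimate shifts slightly. The final fit uses every sample with no random splitting, which is why your maps and weights are identical. A spread of 0.3 mm leaves "roughly a centimetre" intact.

Set and record a seed so that the number is reproducible, rerun once, and use that value in the text and figures. You could also write "about 11 mm" and mention in the methods that estimates ranged from 11.2 to 11.5 mm across random splits. Then carry on with your figures.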